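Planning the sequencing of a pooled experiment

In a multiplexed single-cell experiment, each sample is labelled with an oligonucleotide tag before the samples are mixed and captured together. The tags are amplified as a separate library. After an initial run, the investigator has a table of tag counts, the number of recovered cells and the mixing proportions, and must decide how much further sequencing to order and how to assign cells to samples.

Choose depth and software together. Because callers refit their thresholds, surplus reads might seem merely wasteful. With HTODemux and GMM-Demux, however, accuracy can peak and then decline as more single cells are labelled doublets. A shrinking negative class can disguise this loss.

Begin with the median tag count per cell. Most callers work well from roughly 100, although very sparse or noisy libraries may repay further sequencing. Above that level, favour deMULTIplex2 or CellBouncer's demux_tags, which are steadier across depths.

Next, before buying reads, predict doublets from loading. The total rate D is about 0.8% per 1,000 recovered cells on standard 10x chips and 0.4% on high-throughput chips. Tags expose only pairs from different samples, so the expected called fraction is D × (1 − Σp²), with p denoting each sample's proportion. Five equal samples yielding 7,500 cells on a standard chip give 6% × 0.8 = 4.8%.

Then draw three random subsets of tag reads at each of several levels from 0.1% to 50%. Apply two callers to every subset and the complete data, holding the cell barcodes constant. A doublet curve that rises through the prediction signals overcalling. Repeat the exercise after any resequencing, since a flat curve at low depth guarantees nothing higher up.

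Where donors differ genetically, calculate precision and recall against the consensus of several genotype demultiplexers. Newly called doublets containing one genotype are probably good cells.

If doublets are inflated, replace the caller before revising staining or loading. Where replacement is impossible, thin the counts or tighten the threshold and validate again. Audit any replacement for too few doublets and too many unassigned cells. Default hashedDrops can reject most singlets in noisy data, whereas hashSolo, or hashedDrops with confident.min=0.5, can admit many true doublets.

Evidence for the depth effect is limited and concerns lipid tags. Antibody tags may differ, so locate the optimum using your own curve.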